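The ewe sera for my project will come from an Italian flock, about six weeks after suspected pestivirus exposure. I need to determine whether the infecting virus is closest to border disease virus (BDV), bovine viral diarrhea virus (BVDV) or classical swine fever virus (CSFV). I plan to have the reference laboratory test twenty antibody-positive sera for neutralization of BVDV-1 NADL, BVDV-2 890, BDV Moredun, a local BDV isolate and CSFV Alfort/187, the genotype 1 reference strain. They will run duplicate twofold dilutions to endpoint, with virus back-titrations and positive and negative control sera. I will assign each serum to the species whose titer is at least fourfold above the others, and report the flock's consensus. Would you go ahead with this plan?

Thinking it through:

Six weeks should be long enough for ewes to develop neutralizing antibodies, and only positive sera are being selected, so timing seems acceptable. Titration error is usually about one twofold step. Duplicates, back-titrations and a fourfold margin across twenty animals should keep that noise from deciding the result.

The harder issue is whether each test strain can speak for its species. Neutralization mainly measures recognition of the variable E2 envelope protein, and titers against strains within one species can differ fourfold or more. That is the entire margin used for assignment. BDV and BVDV each have two representatives, while CSFV has only a genotype 1 strain. A serum might, for example, give 128 against local BDV, 32 against Alfort and 1,024 against a genotype 2 CSFV. This panel would call it BDV without ever seeing its strongest reaction. Since the ewes probably share one infecting virus, their consensus would repeat the error.

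I could dismiss that if sheep carried only conventional BDV and BVDV. But Italian small ruminants also harbor Tunisian-like pestiviruses and a distinct ovine pestivirus closely related to CSFV, genetically and antigenically. A CSFV-like answer is therefore a real possibility, and there is no guarantee that Alfort is the strain such sera would recognize best. The local BDV isolate does not fill that gap.

Conversely, a high CSFV titer would not establish swine fever itself, because antibodies to those relatives can cross-neutralize it. Viral sequence would resolve that, although most ewes will have cleared their viremia by now.

I would broaden the panel before proceeding, adding a genotype 2 CSFV strain and, if available, the Italian CSFV-related ovine virus. I would also seek sequence confirmation from any aborted material or persistently infected lambs. I cannot tell whether this flock has an unusual virus, but I am fairly sure the present panel could misclassify one, so the serological result should stand only as the closest antigenic match.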